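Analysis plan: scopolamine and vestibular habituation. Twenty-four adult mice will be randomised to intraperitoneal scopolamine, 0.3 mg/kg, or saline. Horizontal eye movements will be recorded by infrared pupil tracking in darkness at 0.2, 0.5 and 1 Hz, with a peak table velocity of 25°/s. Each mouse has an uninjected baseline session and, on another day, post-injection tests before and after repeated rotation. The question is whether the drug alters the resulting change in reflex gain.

Eye preparation. The recorded eye will receive both pilocarpine and brimonidine 0.2%/timolol 0.5%. Pilocarpine alone is unlikely to keep the pupil trackable, because scopolamine blocks its receptors on the iris sphincter for at least 90 minutes. Stronger or alternative muscarinic drops meet the same obstacle. Brimonidine bypasses it by reducing noradrenergic drive to the dilator. Identical drops will be used in both arms and all sessions, including baseline, so that they are not confounded with treatment.

1. Pilot the regimen. The combination's advantage rests on reported experience, and the schedule is unvalidated. In scopolamine-treated mice in darkness, begin with 1–2 μL of brimonidine/timolol at injection and 1–2 μL of 1–2% pilocarpine five minutes later, removing excess fluid each time. Adopt the smallest dose that sustains tracking throughout.

2. Check for side effects. Compare gain in saline-injected mice given the combination or pilocarpine alone. Monitor temperature and alertness in all animals, since brimonidine may sedate and timolol may slow the heart.

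3. Fix the timing. Start recording about 15 minutes after the second drop and finish within 90 minutes of injection. Use the same intervals between drops and recording at baseline.

4. Calibrate. Record pupil diameter, report it by arm and correct the calibration for it. Matching drops may still leave pupils of different sizes.

5. Calculate gain. Divide eye amplitude by table amplitude at each frequency. Control values before habituation should lie roughly between 0.4 and 0.9.

6. Assess tracking from the video. Low gain alone will not justify exclusion, because scopolamine can remove about half of the response, and more at the lowest frequency.

7. Compare the arms. Contrast the change in gain at matching times after injection, since retesting alone can reduce gain by about a tenth.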